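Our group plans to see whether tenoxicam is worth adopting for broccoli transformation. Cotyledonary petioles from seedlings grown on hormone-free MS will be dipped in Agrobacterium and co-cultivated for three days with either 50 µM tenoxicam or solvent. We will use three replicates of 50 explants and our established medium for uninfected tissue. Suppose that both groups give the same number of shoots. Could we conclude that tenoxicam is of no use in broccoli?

Your design samples one window in a process with several stages. When a treatment acts on the condition of living tissue, it may have to be given well before the event whose effects you hope to reduce. A negative result then applies only to the window tested, however well it is replicated.

Here that window opens as the bacteria arrive. Chinese cabbage gains nothing from tenoxicam at that stage, or during shoot induction, yet regenerates better after infection if its seed germinates on the compound, probably because defences are lowered in advance. Your design would therefore reject it even in a crop where it helps. Broccoli may behave similarly, but that is only a suspicion, and tenoxicam has disappointed in other Brassica work.

You could conclude only that this dose during co-cultivation gave no detectable gain. Before going further, add a group germinated on 50 µM tenoxicam and never exposed again, and another treated only during shoot induction, each with matched solvent controls. If early treatment is what matters, the germination group alone should improve. Also test your usual NAA and several higher levels on inoculated explants, at fixed cytokinin. Infection moves the optimum upward in Chinese cabbage, and you should judge the compound on a medium that suits infected broccoli.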